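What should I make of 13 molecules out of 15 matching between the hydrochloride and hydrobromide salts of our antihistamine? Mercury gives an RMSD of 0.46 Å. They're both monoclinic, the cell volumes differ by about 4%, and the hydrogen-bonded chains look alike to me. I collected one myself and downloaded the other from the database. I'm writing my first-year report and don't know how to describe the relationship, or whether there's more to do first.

The two salts have closely similar packing and may well be isostructural. An RMSD of 0.46 Å is reasonable for swapping chloride for bromide, but it covers only the 13 matched molecules. The other two probably fall just outside the tolerances, although they could signal similar layers stacked differently.

A few checks should settle it within an afternoon:

1. Check what was compared. Mercury can ignore the smallest component, so your result may describe only the cations. That is a sensible comparison, provided you separately confirm that the halides occupy equivalent sites and that neither structure contains extra water.
2. Loosen the tolerances from the default 20% and 20° to 30% and 30°, then enlarge the cluster to 30 molecules. A complete match supports isostructurality, provided the cluster extends beyond one double layer and so tests the stacking. If it stays partial, view the overlay along each axis for shifted or flipped chains or layers.
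3. Compare space groups, Z′ and reduced cells. Database entries often use another setting, so P2₁/c and P2₁/n, for example, can disguise the same packing.
4. Look up the collection temperatures. Bromide should give the larger cell, but warming from 100 K to room temperature can itself add 2 to 4%.
5. Confirm that the chains have the same donors, acceptors and graph sets. Expect donor to halide distances about 0.15 Å longer for bromide.

If everything agrees, you could write: "The salts are isostructural, with equivalent hydrogen-bonded chains and halide sites. Packing comparison matched 13 of 15 molecules (RMSD 0.46 Å), rising to 30 of 30 (RMSD [value] Å) at [tolerances]." If a real difference remains, use: "The salts share a common hydrogen-bonded chain but differ in the arrangement of neighbouring chains." For a borderline result, XPac will identify whether the similarity extends in one, two or three dimensions. Check that any 3-D match includes every cation, since XPac can report one from alternate molecules alone.

Include an overlay figure, both cells and temperatures, the database refcode, and your Mercury version and settings. You shouldn't need any new diffraction data for the report.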